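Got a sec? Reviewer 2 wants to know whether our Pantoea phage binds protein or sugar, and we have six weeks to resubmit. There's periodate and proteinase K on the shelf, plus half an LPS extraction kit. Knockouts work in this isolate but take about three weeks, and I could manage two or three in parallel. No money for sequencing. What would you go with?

I'd start the knockouts today and run periodate and proteinase K adsorption assays while they're being made. The treatments should answer the reviewer within a week, and the mutants add independent evidence.

1. Build up to three knockouts. Without other clues, I'd choose waaL for O antigen, ompA as a protein candidate, and a capsule or exopolysaccharide gene if the isolate is mucoid (otherwise waaC for the LPS core). Make the complementation plasmids alongside, since a second round won't fit.

2. Treat washed cells with 10 and 100 mM sodium periodate in 50 mM sodium acetate, pH 5.2, for up to two hours at room temperature in the dark. Make it fresh, and include an acetate-only control because the acidity alone can affect binding.

3. Treat another batch with 0.2 mg/ml proteinase K for two to three hours at 37 °C, alongside a mock incubation.

4. Wash the cells two or three times so leftover reagent can't damage the phage. Add phage at an MOI of about 0.01, allow 10 to 15 minutes, pellet and titre the supernatant. Include untreated cells and a no-cell control, with three biological replicates.

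5. In weeks four and five, measure adsorption and efficiency of plating on the mutants and complemented strains, leaving week six for writing. Plaques on ΔwaaC don't rule out core binding, because it also loses O antigen, which may uncover a protein receptor. Check whether it adsorbs less phage than ΔwaaL.

Loss of adsorption after periodate alone points to sugar, and loss after proteinase K alone points to protein. If both reduce it, the phage may use both. A negative proteinase K result is weaker evidence, because many outer membrane proteins resist digestion in intact cells.

I'd only use the half kit if periodate implicates sugar and the essential reagents are there. Inactivation by protease-treated LPS would be good support, although some LPS phages aren't inactivated by it.

As a fallback, select spontaneous resistant colonies now, since poor adsorption with an altered LPS gel profile would help if the knockouts miss. If you end up with only the treatments, write "consistent with a carbohydrate receptor" (or protein), which covers what was asked.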